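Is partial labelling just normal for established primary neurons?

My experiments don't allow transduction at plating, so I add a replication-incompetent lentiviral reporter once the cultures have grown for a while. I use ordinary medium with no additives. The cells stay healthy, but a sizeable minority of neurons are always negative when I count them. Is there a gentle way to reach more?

**Best answer:** Many of those negative neurons can probably be transduced. As cultures mature, hyaluronan accumulates around the cells and seems to act as a sieve, which vector in plain medium crosses poorly. A little hyaluronidase opens it up, generally without killing additional cells.

Make up bovine testicular hyaluronidase in complete medium on the day, at 90 U/mL. Remove enough conditioned medium that this warmed stock will be one-third of the final volume, then add stock and vector and mix gently. You now have 30 U/mL. Most importantly, leave everything on for two full days or longer. Then resume feeding, and count reporter-positive neurons by NeuN staining a week after transduction.

Resist using more enzyme, because toxicity becomes a concern by 100 U/mL. Run 0, 10 and 30 U/mL side by side, checking death and your own endpoint, since hyaluronan affects synapses and outgrowth. This matters especially past 12 days in vitro, where evidence is lacking and the gain may be smaller. Keep the chosen dose constant across groups, and avoid digestion if perineuronal nets must remain whole.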